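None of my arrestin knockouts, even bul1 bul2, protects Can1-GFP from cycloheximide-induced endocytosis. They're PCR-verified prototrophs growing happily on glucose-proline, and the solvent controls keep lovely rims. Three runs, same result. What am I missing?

My best bet is the proline. On it, cycloheximide can internalise Can1 even without Art1 (Ldb19), Bul1 and Bul2, by an unknown route. Repeat in minimal medium at pH 6.1 with 10 mM ammonium sulfate as sole nitrogen source, where bul1 bul2 should keep its rim and art1 should behave like wild type. You don't need proline's low TORC1 baseline, since cycloheximide raises activity further even on ammonium. Leave out arginine, lysine and histidine, whose transport can expose Can1 to Art1.

The proline effect isn't well characterised, and this applies to Σ1278b (S288C responds differently to ammonium), so run both media side by side. If you must start from proline, stimulate with ammonium instead of cycloheximide, using ypt6 deletion strains to stop Can1 recycling to the surface.

A late endpoint could also be hiding a delay. Image log-phase cells at 0, 15, 30, 60, 120 and 180 minutes, using 50 µg/ml cycloheximide and a fivefold lower dose. Keep the cultures shaking and take fresh samples each time, which avoids bleaching and stress under the coverslip. Compare rim half-lives from about 50 cells per point, normalised to each strain's starting signal. Check the raw images too, since misplaced outlines or a focus shift can make every strain score as internalised.

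Include an Rsp5-deficient strain such as npi1, or failing that end3. If it keeps its rim, the assay can detect protection. If it also loses signal, suspect the imaging or cell health. An anti-GFP blot gives an independent check, since vacuolar delivery converts full-length Can1-GFP to free GFP. Warm those samples at 37°C, because boiling aggregates permeases.

If bul1 bul2 still responds on ammonium, test for redundancy with an art1 bul1 bul2 triple. Should the triple still respond, request the ninefold arrestin deletion strain from Nikko and Pelham, remove BUL1 and BUL2, and add adaptors back individually, complementing any auxotrophies so that your medium stays the same.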